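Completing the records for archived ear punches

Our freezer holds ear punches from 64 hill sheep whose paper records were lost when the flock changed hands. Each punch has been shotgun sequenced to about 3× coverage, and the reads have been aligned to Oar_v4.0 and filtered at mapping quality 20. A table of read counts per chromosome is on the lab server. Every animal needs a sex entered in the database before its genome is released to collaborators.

1. Divide each chromosome's read count by its length, so that chromosomes are comparable.
2. Divide the X value by each of the 26 autosomal values. The mean ratio, Rx, reflects X copy number. Its standard error (SE) is the ratios' standard deviation divided by √26.
3. Plot every animal before calling any, because this assembly gives values below the theoretical 1.0 and 0.5. Expect ewes near 0.74 and rams near 0.42. The human female cutoff of 0.80 would leave typical ewes unassigned, however deeply they were sequenced.
4. Confirm two modes, then locate them by k-means with k = 2. Looking first matters because k-means splits even a single-sex flock. If only one mode appears, add known-sex controls.
5. Put two cutoffs in the gap, so that doubtful animals stay undetermined. Start with **XX if Rx − 1.96 × SE > 0.65** and **XY if Rx + 1.96 × SE < 0.50**.
6. Check the rule on sheep of recorded sex where possible, because these starting values lack independent validation. Recalibrate whenever the assembly or filters change.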